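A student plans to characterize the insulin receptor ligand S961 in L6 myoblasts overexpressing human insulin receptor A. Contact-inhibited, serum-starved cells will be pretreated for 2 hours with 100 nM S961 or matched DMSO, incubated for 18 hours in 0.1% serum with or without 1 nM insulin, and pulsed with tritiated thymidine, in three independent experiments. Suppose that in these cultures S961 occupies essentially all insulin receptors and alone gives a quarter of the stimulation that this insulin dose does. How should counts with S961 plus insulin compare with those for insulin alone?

A ligand that fills essentially all receptors but produces only a small response is a partial agonist. Alone it stimulates, but alongside insulin it replaces a stronger signal with its own weaker one. Provided S961 stays in the medium for the 18 hours, as the stated occupancy implies, the two effects will not add.

Insulin could bypass the block through the IGF-1 receptors of L6 cells. However, 1 nM is far below the concentration needed for substantial activation of those receptors, so this route should contribute little.

Overexpression may also amplify weak agonism, and S961 might stimulate less, or undetectably, in cells with native receptor numbers. That limits extrapolation, but it does not affect a comparison within this line, where the size of the response is already given.

Counts with S961 plus insulin should therefore be well below those with insulin alone and close to those with S961 alone. If basal counts are B and insulin gives I, the combination should give about B + 0.25(I − B). This is roughly 75% inhibition of the insulin-stimulated increment, with counts remaining above the vehicle baseline.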